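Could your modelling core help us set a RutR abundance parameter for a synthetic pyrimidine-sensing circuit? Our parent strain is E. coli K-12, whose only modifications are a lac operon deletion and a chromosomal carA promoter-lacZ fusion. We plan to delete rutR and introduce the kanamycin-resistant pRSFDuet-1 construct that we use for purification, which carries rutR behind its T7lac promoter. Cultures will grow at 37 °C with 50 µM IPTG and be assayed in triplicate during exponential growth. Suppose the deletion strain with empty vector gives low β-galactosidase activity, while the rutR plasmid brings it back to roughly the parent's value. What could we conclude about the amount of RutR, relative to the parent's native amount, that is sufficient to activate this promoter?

The deletion lowers reporter activity and the rutR plasmid restores it, which supports the plasmid supplying functional RutR. Since this is a high-copy purification construct with IPTG present, it is tempting to assume that RutR is greatly overproduced. You would then say that an excess activates the promoter, while the result tells you nothing about smaller amounts.

That argument depends on the construct working as it does during purification. A T7lac promoter needs T7 RNA polymerase, which expression hosts such as BL21(DE3) supply. Your K-12 strain has only a lac deletion and a reporter fusion, so it has no source of that enzyme. IPTG can release Lac repression, but it cannot make the host polymerase recognise a T7 promoter. The usual reason for expecting overproduction is therefore missing.

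Does that make the rescue suspect? It need not, because host polymerase can read through from other plasmid promoters or start at accidental promoter-like sequences. Across many plasmid copies, a little transcription could supply enough of a regulator. The empty-vector comparison argues against kanamycin or the backbone causing the recovery, and consistent triplicates would make ordinary assay noise an unlikely explanation.

We should not swing to assuming that RutR is scarce, though. Weak transcription from many templates, with a strong ribosome binding site, could give less than, about as much as, or more than the native amount. Nor does parental reporter activity imply parental abundance. Once the binding site is mostly occupied, very different RutR concentrations can give the same output. Uracil also influences how much of the protein can bind DNA.

My conclusion is that an unknown amount of plasmid-derived RutR is sufficient, and that you cannot yet assign it any ratio to the native level. I am very confident of that limit, given the genotype you describe. Leave the parameter unfixed and measure RutR by targeted mass spectrometry in parent and rescued cells under the reporter assay conditions, using the deletion strain as the blank. That ratio would identify one sufficient average abundance, although the minimum needed for activation could be lower.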